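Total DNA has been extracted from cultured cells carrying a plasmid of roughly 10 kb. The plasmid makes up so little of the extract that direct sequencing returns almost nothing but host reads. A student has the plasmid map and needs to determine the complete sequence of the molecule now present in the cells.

**1. Which primers and enzyme should the student choose?**

She should use PrimeSTAR GXL with one inward-facing pair spanning about 130 bp of unique sequence, keeping the binding sites separate. The small product forms but does not take over. A second product, one full circle plus 130 bp, amplifies nearly as well as it would with outward primers.

**2. Why not point the primers outward, back to back?**

Some 50 bases would then report only the oligos. The inward pair's long product crosses both sites internally, so both get copied from the plasmid. Detection of mismatches there is inferred from this layout, and the small product might introduce oligo sequence, so mixed calls need an independent amplicon.

**3. How does she obtain the finished sequence?**

She runs 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes, then sequences the upper band from a 0.7% gel. After de novo assembly, she removes terminal primers and merges the repeated ends. At each binding site, she counts only reads continuing beyond that primer's 5′ end.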